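When does a high score mean less than it seems? Neuroscientists look for excitatory connections by scoring how well one neuron's firing predicts another's behaviour. Predicting silence earns points too, so unconnected cells that tend to fire at different times can crowd the top ranks.

Psychologists score how well people learn to ignore a distraction at a familiar spot on a screen. Easily distracted people have more to overcome, and so look like better learners. Both scores rise with something besides their intended subject.

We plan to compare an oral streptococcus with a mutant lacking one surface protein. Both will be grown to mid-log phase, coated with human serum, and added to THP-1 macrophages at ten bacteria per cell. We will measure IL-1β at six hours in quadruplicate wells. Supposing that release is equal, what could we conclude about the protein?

This readout also has a second possible contributor.

| Score | Intended property | Other contributor |
|---|---|---|
| Predictability | Excitation | Opposed firing |
| Suppression | Learning | Distractibility |
| IL-1β | Stimulation per bacterium | Number ingested |

If release is proportional to load, a mutant with half the potency and twice the uptake would tie with its parent, and we would wrongly dismiss the protein.

Equal input does not guarantee equal intracellular dose, especially after serum coating (opsonization). A tie would therefore leave the protein's contribution unresolved. Nor can we simply blame uptake, since bacteria outside cells can trigger IL-1β, and opsonization can itself suppress it.

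Measure uptake and release for both strains, with and without opsonization. Allow 30 minutes of ingestion, kill external bacteria with antibiotics for an hour, then wash, lyse and plate, keeping parallel wells for cytokine. If loads differ, titrate the inocula until they match. A mutant deficit at matched loads would point to a masked contribution.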